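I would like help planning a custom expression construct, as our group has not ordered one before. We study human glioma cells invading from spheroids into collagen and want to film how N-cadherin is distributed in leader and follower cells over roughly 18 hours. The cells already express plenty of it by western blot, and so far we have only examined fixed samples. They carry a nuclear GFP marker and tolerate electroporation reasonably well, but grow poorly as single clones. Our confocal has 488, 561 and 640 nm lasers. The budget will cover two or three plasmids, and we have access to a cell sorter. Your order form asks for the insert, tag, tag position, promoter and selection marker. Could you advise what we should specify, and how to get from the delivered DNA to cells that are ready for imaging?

I would specify human N-cadherin (CDH2) with mScarlet-I on the cytoplasmic C terminus, a short flexible linker, a modest promoter such as PGK or UbC, and puromycin resistance. Keep the signal peptide and propeptide, and remove the cadherin stop codon. Aim for low expression, because extra N-cadherin can itself change invasion.

Also order a passive version, designed to follow endogenous N-cadherin without adding adhesion. Delete extracellular repeats EC2 to EC4 and replace the tail with the tag, keeping its first few charged residues. Leaving the tail risks blocking migration, probably by competing for catenins. This design is unproven in glioma, so confirm that it colocalizes and co-immunoprecipitates with full-length protein.

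Order both in a piggyBac backbone, plus a transposase plasmid. A far-red membrane dye distinguishes real enrichment from overlapping membranes.

Prepare sequence-verified, endotoxin-free DNA and electroporate a million cells with about 4 µg of either construct and 1 µg of transposase plasmid. After three days, select for a week at a puromycin dose set by a kill curve, usually 0.5 to 2 µg/ml. At two weeks, sort dim and medium pools, avoiding cloning, and freeze stocks.

Use the dimmest pool you can film. Check that the fusion is less abundant than endogenous protein by western, matches your fixed staining, and leaves invasion unchanged. If even dim full-length cells behave differently, switch to the passive version or a pooled CRISPR knock-in.

Start with 561 nm stacks every 10 minutes at 37°C with CO2, choosing spheroids near the coverslip and keeping unilluminated ones to check phototoxicity. Mixing one tagged cell with about five untagged cells shows which side of a leader-follower contact supplies the signal.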